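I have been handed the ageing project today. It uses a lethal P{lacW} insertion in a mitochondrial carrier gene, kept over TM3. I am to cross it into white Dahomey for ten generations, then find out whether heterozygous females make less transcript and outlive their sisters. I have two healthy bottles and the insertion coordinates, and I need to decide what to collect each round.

Mini-white shade depends on where the element sits and how many copies there are, so a dark stowaway could be hiding my paler allele until recombination separates them. I will therefore breed every shade separately, comparing same-aged females, and choose by PCR from the element into my gene. I will retest once each line gives one pigmented shade. Dead homozygotes cannot decide it, since either insertion might be lethal. Nor can I expect tidy qPCR: the wrong line might read high, and mine only a quarter low. Paleness alone proves nothing either.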